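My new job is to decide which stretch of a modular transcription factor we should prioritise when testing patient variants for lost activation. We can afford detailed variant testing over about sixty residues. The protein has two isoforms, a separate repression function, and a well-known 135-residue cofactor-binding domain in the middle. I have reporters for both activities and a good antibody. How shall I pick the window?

My first impulse is to drop the famous domain and, if activation goes, look inside it. But that reads a coarse injury as a precise location. Something just outside a big gap can stop working without losing a residue, perhaps because its conformation changes. If activation sits there, I'd spend our budget on the wrong variants and attach the wrong cofactor to the disorder.

A strong band and surviving repression wouldn't rule out a disabled neighbour, so the flanks must be tested directly. I'll stay in one isoform and remove 10 to 25 residues at a time, without gaps, across the domain and both sides. I'll also trim from each end, using tagged fragments directed to the reporter, to see whether one activates without the domain. Each gets scored as (mutant − empty vector)/(wild type − empty vector) within its experiment.

Wherever a short deletion fails, I'll try equal-length scrambled replacements on each reporter. If activation returns, that stretch probably provides spacing for it. I'll centre the window on a segment that tolerates neither deletion nor replacement and lies inside the smallest active fragment.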